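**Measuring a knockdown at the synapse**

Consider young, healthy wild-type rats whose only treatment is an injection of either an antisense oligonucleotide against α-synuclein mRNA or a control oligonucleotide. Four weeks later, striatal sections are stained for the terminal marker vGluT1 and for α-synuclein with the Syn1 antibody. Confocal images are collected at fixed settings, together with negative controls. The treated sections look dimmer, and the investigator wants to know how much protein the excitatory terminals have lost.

An antibody reports only the epitopes it can reach. Syn1 binds residues 91–99, at the edge of the α-synuclein fibril core, so in tissue where the protein is aggregating, a buried epitope may pass for missing protein. Depletion in such tissue needs confirming with an antibody to a distant, C-terminal site.

These rats, however, are healthy wild-type animals given only an oligonucleotide that reduces synthesis. Nothing is driving aggregation, so weaker Syn1 staining can be read as less protein, and the existing images are sufficient.

Outline the terminals using vGluT1 alone, so that those with little α-synuclein stay in the sample. Measure background-subtracted Syn1 intensity within each outline, average within each rat, and then average the rats in each group. Percent loss is 100 × (1 − treated mean / control mean). Compare terminal density as well, to check that the terminals themselves remain. If a positive fraction is wanted, apply one threshold, set from the negative control, to both groups. Remember that a terminal below that threshold may still contain protein.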